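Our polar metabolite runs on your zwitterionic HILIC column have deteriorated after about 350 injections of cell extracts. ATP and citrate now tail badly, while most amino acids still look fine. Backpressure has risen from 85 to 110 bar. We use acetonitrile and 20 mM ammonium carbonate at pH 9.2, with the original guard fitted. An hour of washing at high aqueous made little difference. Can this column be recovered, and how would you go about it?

Probably, yes. My best bet is a fouled guard, with accumulated metals binding ATP and citrate while sparing most amino acids. Water alone removes these poorly.

Remove the guard, note the pressure and inject clean standards. If the peaks recover, a new guard should be enough. If they still tail, make fresh buffer, since ammonium carbonate drifts in pH, and add 5 µM medronic acid. Improvement points to metals in the frits or LC, so consider passivating the system with the column and MS disconnected.

For persistent tailing or pressure, wash to waste at half your normal flow with 30 column volumes each of water, 0.5 M NaCl and water again. Salt releases ionically bound material that your wash would have missed. Re-equilibrate for at least 30 volumes and condition with five pooled extract injections before judging it. Backflush only if the care sheet allows.

Also check that you have the polymeric version or another phase rated for pH 9.2, because conventional silica dissolves at that pH. Replace the column if all peaks become broad or split, or if tailing survives these steps.

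To prevent a repeat, spin extracts at 16,000 g for 10 minutes at 4 °C and change the guard every 100 to 150 injections, or when pressure starts climbing.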